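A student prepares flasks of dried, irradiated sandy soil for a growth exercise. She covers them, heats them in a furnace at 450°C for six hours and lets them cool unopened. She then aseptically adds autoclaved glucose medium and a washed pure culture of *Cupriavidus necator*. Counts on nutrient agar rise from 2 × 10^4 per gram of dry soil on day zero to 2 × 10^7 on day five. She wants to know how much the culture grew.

Start by asking whether anything native could have survived preparation.

**1. Could it have survived here?** It could not. Irradiation alone can leave cells in dry soil that regrow after wetting and inflate counts, but six hours at 450°C in the final flasks destroys cells and spores.

**2. Can she use her counts directly?** Yes, she can. With sterile medium and aseptic handling, the colonies represent her culture, and no correction for survivors is needed.

**3. How much did it grow?** The usual calculation gives log2(N/N0) = log2(1,000), or about ten net doublings.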